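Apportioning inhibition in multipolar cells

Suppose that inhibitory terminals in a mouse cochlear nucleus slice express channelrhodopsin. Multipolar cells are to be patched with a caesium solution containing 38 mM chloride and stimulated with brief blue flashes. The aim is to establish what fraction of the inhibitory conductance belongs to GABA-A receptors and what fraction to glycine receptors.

Sharing an ion does not guarantee sharing a reversal. The GABA-A current can reverse 10–15 mV more negatively, and holding near that point conceals it. Because findings vary among laboratories, first locate both reversals in about five cells.

Record from −107 to +13 mV before and after adding 2 µM strychnine. The remainder, which gabazine should abolish, is GABA-A, and the difference estimates glycine. Comparing slopes is recommended on principle, without demonstrated superiority in this preparation. Where the zero crossings differ by more than error and blocker-free drift, calculate the fractions from each curve's slope at −60 mV.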